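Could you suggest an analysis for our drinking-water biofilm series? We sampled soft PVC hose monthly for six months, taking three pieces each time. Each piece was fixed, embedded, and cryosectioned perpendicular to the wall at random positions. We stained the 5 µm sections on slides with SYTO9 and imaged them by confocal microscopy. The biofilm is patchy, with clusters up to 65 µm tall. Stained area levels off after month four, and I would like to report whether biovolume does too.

You can use the standard calculation. False plateaus are a concern when intact clusters are stained from the surrounding liquid, because dye or light may fail to reach their centers. You applied dye after cutting thin sections, so cluster centers were exposed just as directly as their edges. That cause of undermeasurement is absent, and I would proceed as follows.

1. Set background from stained sections of clean hose, and use one thresholding rule across all months.
2. Exclude folded or torn sections using criteria fixed in advance, but retain stretches of bare wall.
3. In one optical plane per section, divide foreground area by the length of wall examined. With random perpendicular sections, this estimates biovolume per wall area in µm³/µm².
4. Average the sections within each hose piece, and treat the three pieces as replicates.
5. Estimate the change from month four to month six with a confidence interval.

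If that interval excludes any increase large enough to matter, report that biovolume leveled off. You do not need to fill cluster outlines or repeat the series with additional assays.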